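Midbrain patterning is meant to turn stem cells into dopamine progenitors. It is tempting to withdraw the Hedgehog agonist once the marker FOXA2 is widespread, but for unknown reasons this can leave few cells expressing the midbrain marker EN1. A production process judged by an easily reached milestone can deliver unfinished goods.

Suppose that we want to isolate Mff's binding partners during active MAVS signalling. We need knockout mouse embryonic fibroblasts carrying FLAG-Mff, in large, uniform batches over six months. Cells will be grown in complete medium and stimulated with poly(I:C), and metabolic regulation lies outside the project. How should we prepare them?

Here the easy milestones are a FLAG band and restored fission, while the counterpart of EN1 is interferon induction. Stopping at the former, we might catalogue partners from cells that barely signal.

Longer treatment helps the progenitors, but Mff needs a different remedy. The stably expressed wild-type protein can fail to restore IFN-β, probably through excess phosphorylation at its AMPK site, serine 146. Make the line with non-phosphorylatable S146A, alongside wild-type, phosphomimetic S146D and empty-vector controls. Before scaling up, require IFN-β mRNA above empty vector eight hours after transfecting 1 µg/mL poly(I:C). Confirm important partners with transient wild-type Mff, checking its phosphorylated fraction against parental cells.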